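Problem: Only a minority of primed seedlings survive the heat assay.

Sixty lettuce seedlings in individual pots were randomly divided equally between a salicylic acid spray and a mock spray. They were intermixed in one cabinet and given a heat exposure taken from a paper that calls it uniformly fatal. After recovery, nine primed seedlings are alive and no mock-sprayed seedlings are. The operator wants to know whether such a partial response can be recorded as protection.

Action: Compare the two groups directly with Fisher's exact test. Enter nine alive and twenty-one dead for the primed seedlings, and zero alive and thirty dead for the mock spray. The two-sided p-value is about 0.002, so record that priming improved survival in this assay.

Reason: A handful of survivors can mislead when the only evidence for zero untreated survival is a published statement and one or two dead controls. In that case, the same plants might have lived without help. Here, thirty randomized controls went through the same heat at the same time. They establish the baseline themselves, with a one-sided 95% upper limit of about 10% survival, and the test already allows for sampling uncertainty in both groups. It does not matter how many plants the original paper used, and no additional control run is needed to interpret this one.

Reporting: Give both counts, the exposure and the estimated gain of 30 percentage points. Describe the outcome as improved survival. Any claim that the survivors escaped damage needs its own injury measurement.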